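In an inflamed mouse lung, the count of immune sentinels called dendritic cells can stay level through days of a treatment that kills them. Conventional subsets fall, but an inflammatory subset rises within the same tally.

Trypanosome parasites fed carbon-13 acetate can likewise seem to make no fatty acids, probably because the new label is lost in a large unlabelled pool. Both totals hide something real by merging parts that behave differently.

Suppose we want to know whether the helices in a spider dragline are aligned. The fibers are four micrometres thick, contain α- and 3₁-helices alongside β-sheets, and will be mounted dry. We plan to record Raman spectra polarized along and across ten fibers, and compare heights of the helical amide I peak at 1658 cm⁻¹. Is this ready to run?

That peak is also a tally of two populations, and when contributors pull opposite ways, their sum drifts toward zero. Calculations say that an axial α-helix scatters more strongly in amide I with polarization along the fiber, and an axial 3₁-helix with polarization across it. They correspond to the rising and falling lung cells, more closely than to the passive fatty acid pool. Comparable contributions could make well-aligned helices look random, although the evidence for this explanation comes from just one silk.

So widen the plan first. Fit both spectra jointly over 1150–1750 cm⁻¹, preserving relative intensities, and calculate P = (I∥ − I⊥)/(I∥ + I⊥) at 1266, 1241 and 1416 cm⁻¹ too. Clear polarization at 1266 and 1416 indicates alignment despite a flat amide I, whereas 1241 alone could reflect β-sheets. Report "consistent with random" only if every helical band is near zero with small uncertainty.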